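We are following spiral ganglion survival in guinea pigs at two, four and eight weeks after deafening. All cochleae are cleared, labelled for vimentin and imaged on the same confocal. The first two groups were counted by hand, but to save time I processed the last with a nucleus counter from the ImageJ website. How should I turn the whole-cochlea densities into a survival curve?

A curve drawn now could hide late neuron loss or suggest recovery. If your counter is ITCN, the ImageJ website's version reportedly lacks a threshold setting and runs at 0.0, exceeding hand counts by roughly 60%.

Check for a threshold field. If there is none, redo week eight with the UC Santa Barbara version at 0.1. Failing that, multiply only that group's densities by 0.63. This factor is provisional, so hand-count matching areas from every turn blind, and prefer your own ratio of manual to automated totals before fitting the curve.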